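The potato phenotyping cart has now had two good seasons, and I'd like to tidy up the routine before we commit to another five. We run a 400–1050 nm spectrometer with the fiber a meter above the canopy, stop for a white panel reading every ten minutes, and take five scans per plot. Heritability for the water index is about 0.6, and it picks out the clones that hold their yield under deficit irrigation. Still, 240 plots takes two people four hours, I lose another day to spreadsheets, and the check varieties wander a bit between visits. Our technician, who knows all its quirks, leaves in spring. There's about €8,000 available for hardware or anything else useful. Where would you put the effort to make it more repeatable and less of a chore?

I'd put the effort into recording incoming light with every scan and automating the data handling. Changing light between panel readings is the likeliest avoidable cause of wandering checks, though some movement is real water status. With heritability at 0.6, keep your spectrometer and viewing geometry.

- Allow roughly €4,500 for a second spectrometer covering the same range, with a leveled, upward-facing cosine diffuser. Trigger both together and cross-calibrate against the panel. Panel stops can then probably drop to every 30 to 40 minutes.
- Spend about €1,500 on a push-button trigger, barcode plot IDs and a script that turns raw files into plot means. Have it flag saturation and inconsistent scans while you're still at the plot. This should remove most of the spreadsheet day and may free the second person.
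- Use €1,000 for a rigid mount, fiber protection, instrument shading and a reserve panel. Silicon detectors are temperature sensitive near 970 nm, so warm up for 30 minutes and take darks at each panel stop.
- Keep €1,000 for spares and the handover, which is the most urgent job. Have your technician write a two-page checklist, note the mirrors, grating and processing settings, and film a setup, then watch someone else run it unaided.

Measure dry canopies within two hours of solar noon, at a consistent interval after irrigation. Finish each replicate before starting the next, and fit visit, time and field position in the analysis. Rescanning one check plot and a gray tile every half hour helps separate plant changes from measurement drift.

If you nearly always work under clear skies, skip the second spectrometer and fit a swing-in panel with a cheap light logger. If finding plots is what slows you down, RTK positioning is the better buy.

Before ordering, plot your old panel readings, since jumps of several percent between neighbors would justify the second channel. Then run both routines together for two or three visits so your first two seasons stay comparable. If you ever change the spectrometer, mirrors or grating, arrange simultaneous old and new readings of the same wet and dry plots and correct to one scale, since different optics can offset a 970 nm index despite the panel.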